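Whose signal is being measured? In Arctic seawater, primers intended for a single diatom genus also copy DNA from a common cold-water outsider. Its product falls in the accepted size range, so it is listed as one more member of the genus.

In OX40-Cre mice, a gene deletion aimed at T cells also happens in the outer skin and hair follicles. Disease arising there can be entered against the T cells. Both errors transfer a bystander's properties to the named target.

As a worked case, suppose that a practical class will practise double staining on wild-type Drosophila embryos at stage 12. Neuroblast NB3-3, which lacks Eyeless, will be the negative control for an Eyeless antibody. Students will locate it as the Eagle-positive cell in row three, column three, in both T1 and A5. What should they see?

Eagle and position do the selecting here, as the primers and Cre did, and the thorax supplies the bystander. It is known to hold five Eagle-positive neuroblasts per hemisegment at this stage, whereas the abdomen holds four. The extra one, provisionally NB3-4, fills the specified position and expresses Eyeless. Expect a negative cell in A5 but a positive one in T1, which students may mistake for nonspecific staining.

To obtain a true control, add Msh and Engrailed. Disregard the two Engrailed-positive cells, and the anterolateral, Msh-positive NB2-4. In T1, recognise NB3-4 by its Msh staining, move one cell laterally, and use that Msh-negative neuroblast, the real NB3-3.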